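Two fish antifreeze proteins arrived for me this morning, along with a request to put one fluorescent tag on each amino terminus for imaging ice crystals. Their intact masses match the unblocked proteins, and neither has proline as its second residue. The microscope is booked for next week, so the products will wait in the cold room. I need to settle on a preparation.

Most people would take a 2-pyridinecarboxaldehyde (2-PCA), see one mass addition on one protein, and use it for both. I like that candidate, but its behavior may not transfer. It can also leave persistent adducts at positions other than the terminus or lysine, so one addition does not identify the site. Nobody can give me reliable odds of that.

I will therefore give each protein two different 2-PCAs, a triazolecarbaldehyde and an oxazoline in separate tubes (50 µM protein, 100 equivalents, phosphate at pH 7.5, 37 °C, 23 hours). Spectra before and after 24 hours of dialysis at 4 °C will give me singly tagged intensity as a share of all forms. Surviving multiple tags mean that I either map the singly tagged material by digestion and tandem mass spectrometry or discard that option.

Refrigerated conjugates can still lose half their tag within days, so I will track them under dialysis until the booking. Each protein gets whichever reagent leaves the most single terminal tag by then, confirmed with the actual fluorophore.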